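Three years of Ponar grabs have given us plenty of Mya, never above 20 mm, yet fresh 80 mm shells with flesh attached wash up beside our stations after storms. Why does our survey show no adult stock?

Your grab is almost certainly passing over the adults. A Ponar usually bites about 5 to 10 cm, less in firm sand, while large Mya commonly sit 20 to 30 cm down and retract their siphons when disturbed. Storms can scour deep enough to expose them.

1. Check your bite depth and search stored residues for torn siphon tips. A drop camera or diver can also look for siphon openings in calm weather.
2. Confirm by sampling to 40 or 50 cm at three or four stations, with about five replicates each and Ponar grabs alongside. I would use a diver's suction sampler inside a 0.1 to 0.25 square metre frame, with a 5 mm mesh bag. Without divers, use a heavy box corer and check its penetration, or dig if the ground dries at low tide.
3. If deep samples contain no adults, extend the search inshore and towards the direction the storms come from. The shells could be washing in from a nearby bed, while predators remove the juveniles at your stations.

For routine monitoring, siphon counts calibrated against a few excavated quadrats will cover patchy beds cheaply. Your three years of grabs remain useful as a recruitment index, but report the adults as not sampled by this gear, and qualify any biomass estimates.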